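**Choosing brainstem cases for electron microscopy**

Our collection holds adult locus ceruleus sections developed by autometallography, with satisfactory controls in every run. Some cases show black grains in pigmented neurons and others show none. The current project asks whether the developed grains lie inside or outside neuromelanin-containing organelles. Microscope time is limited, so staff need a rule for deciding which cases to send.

1. Confirm that the question concerns the grains themselves. Selecting by stain misleads when the aim is to find who carries silver, mercury or bismuth, because elemental mapping often reveals metal in tissue that does not stain. This project asks only where developed grains sit, so unstainable metal cannot affect the answer.
2. Send the stain-positive cases, because only they have grains to locate. The negatives need no laser ablation mapping.
3. Describe the findings as the location of stainable deposits, since their elemental identity was not tested.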